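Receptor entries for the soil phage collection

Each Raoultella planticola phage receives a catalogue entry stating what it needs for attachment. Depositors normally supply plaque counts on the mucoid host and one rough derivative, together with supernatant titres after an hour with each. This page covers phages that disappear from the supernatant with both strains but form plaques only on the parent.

Such results can arise from a second receptor or from large polysaccharide surviving in rough cells, even ΔwcaJ cells.

1. Test two different capsule mutants at equal density at 10 and 60 minutes, because one may eventually bind most phage and the other almost none.
2. Run polysaccharide from equal cell numbers on 12% SDS-PAGE with alcian blue, because colony appearance misses remnants.
3. Enter "possibly capsule-independent" only for binding without detectable polymer. Binding that tracks polymer implicates the remnant.

The supporting Klebsiella evidence is mixed, so check each host yourself.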